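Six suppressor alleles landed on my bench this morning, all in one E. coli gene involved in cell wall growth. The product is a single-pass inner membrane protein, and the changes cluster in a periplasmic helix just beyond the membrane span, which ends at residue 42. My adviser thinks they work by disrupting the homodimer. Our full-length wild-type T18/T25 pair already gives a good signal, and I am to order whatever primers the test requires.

Simply mutating our working plasmids could give me six blue spots whether or not the idea is right, because membrane-bound fusions can conceal weakened periplasmic binding. I need truncation primers too.

They will amplify from about residue 41 through the stop codon, preserving the helix where the suppressors cluster. With N-terminal tags and no signal peptide, the products will stay cytoplasmic, as intended. Each allele goes into both vectors.

First I need strong color from the truncated wild type and none from empty vectors. Then come side-by-side mutant spots (30°C overnight, 40 µg/mL X-gal, 100 µM IPTG) and westerns on anything white. I will carry full-length mutants along, but score defects from the truncations.

The precedent is slim, so I want in-cell cysteine crosslinking of the intact protein for alleles on each side of the result. I will switch to that entirely if truncated wild type fails, or if anchor-driven pairing or a need for periplasmic disulfides or cofactors emerges. Even a clear defect will not tell me whether a suppressor raises or lowers activity.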